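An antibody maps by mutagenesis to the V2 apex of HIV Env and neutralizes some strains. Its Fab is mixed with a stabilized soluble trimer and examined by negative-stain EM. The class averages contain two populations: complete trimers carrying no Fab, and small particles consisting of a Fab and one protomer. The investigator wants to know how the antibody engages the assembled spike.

Start with what produces a visible complex. Suppose the Fab binds only occluded-open Env, whose protomers have rotated outward but remain together, with V1V2 still covering V3. In a simple one-site model, if a fraction f of unbound trimers is open, then apparent Kd = open-state Kd / f.

A tightly closed trimer has a tiny f and stays bare. Stray protomers have no obstructing neighbors and bind anyway. Both populations thus follow without the Fab breaking anything.

The remedy is to raise f while preserving assembly. The N156 glycan helps hold the apex shut, so improved neutralization without it is the signal to make an N156Q trimer, retaining N160 and the other stabilization. Complexes may go from undetectable to obvious.

Some N156 mutants, however, bind PGT145 weakly and form more non-native particles. Test binding before choosing that affinity step. If it is weak, consider 2G12, provided your Env binds it. Follow with size exclusion and confirm intact trimers by EM before adding Fab.

Experimental support is thin, so image the matched parent with Fab alongside.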